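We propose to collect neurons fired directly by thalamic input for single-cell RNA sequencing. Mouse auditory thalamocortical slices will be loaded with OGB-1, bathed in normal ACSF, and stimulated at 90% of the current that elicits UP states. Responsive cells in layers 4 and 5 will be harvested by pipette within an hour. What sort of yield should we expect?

Review. Cells qualify here by answering a stimulus whose strength is derived from another phenomenon. Whenever the wanted response is the less sensitive of the two, real responders are scored as negatives. Protein tagging with the enzyme UltraID offers an example: a biotin pulse ample for cell lines can label nothing in primary T cells, which label with more biotin and time.

Your reference is the network burst, and direct spiking is the response at risk. I expect a few unreliable cells, with many true targets missing from the sequenced sample.

In this preparation, although data are few, UP states often have a lower current threshold than short-latency spiking, probably because a few excitable deep neurons suffice to launch them. Please use a current that evokes them on consecutive trials in normal ACSF, typically 50–100 μA, but not in high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate). Show that the early field potential survives the exchange unchanged, and select cells from at least nine burst-free trials in that solution.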